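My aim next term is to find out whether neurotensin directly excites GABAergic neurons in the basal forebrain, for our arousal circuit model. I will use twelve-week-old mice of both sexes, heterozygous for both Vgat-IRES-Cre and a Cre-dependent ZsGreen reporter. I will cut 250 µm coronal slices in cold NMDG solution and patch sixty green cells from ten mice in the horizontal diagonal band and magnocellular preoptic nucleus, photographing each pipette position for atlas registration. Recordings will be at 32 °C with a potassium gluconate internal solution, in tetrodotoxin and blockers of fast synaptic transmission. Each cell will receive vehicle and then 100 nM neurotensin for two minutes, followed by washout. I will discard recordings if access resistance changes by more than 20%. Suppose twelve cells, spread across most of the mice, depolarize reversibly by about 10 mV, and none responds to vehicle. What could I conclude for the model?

A reversible 10 mV depolarization would be hard for me to explain as a recording artifact. Vehicle controls for switching solutions, recovery on washout argues against deterioration, and the access criterion removes unstable recordings. Responses across most mice exclude one odd preparation, while the photographs check location. Tetrodotoxin and synaptic blockers leave some room for glial or slow transmitter signaling, but direct action on the recorded cell is much the simplest reading.

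What kind of cell is responding, though? Green fluorescence tells me that Cre was active at some point in that cell's history. Recombination is permanent, so weak or transient Vgat expression can produce the same bright label as sustained expression. That matters here because the horizontal diagonal band and magnocellular preoptic nucleus contain cholinergic neurons, many of which express Vgat during development or adulthood, although labs report mixed results on how many turn green in such a cross. Basal forebrain cholinergic neurons also carry neurotensin receptors and are excited by the peptide.

The numbers give me no protection against that overlap. If nearly all sixty cells responded, a cholinergic minority could hardly account for it. Twelve is only a fifth of the sample, and cholinergic cells are large and inviting to patch, so they could plausibly supply every responder. They would depolarize directly, recover on washout and turn up in most mice, passing every planned control. I would then assign neurotensin's effect to the model's GABAergic population when it belonged to the cholinergic one, with different targets and different consequences for arousal.

As designed, the experiment would let me conclude with good confidence that neurotensin excites a subset of Vgat-lineage neurons. I cannot tell how many would be cholinergic, so I will keep the recording protocol, add biocytin to the pipette and stain the recovered cells for choline acetyltransferase. Because whole-cell dialysis can weaken staining, I will trust negatives only if cholinergic cells patched for similar durations still stain. I will add the connection to the GABAergic population only if clearly noncholinergic green cells respond in several mice.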